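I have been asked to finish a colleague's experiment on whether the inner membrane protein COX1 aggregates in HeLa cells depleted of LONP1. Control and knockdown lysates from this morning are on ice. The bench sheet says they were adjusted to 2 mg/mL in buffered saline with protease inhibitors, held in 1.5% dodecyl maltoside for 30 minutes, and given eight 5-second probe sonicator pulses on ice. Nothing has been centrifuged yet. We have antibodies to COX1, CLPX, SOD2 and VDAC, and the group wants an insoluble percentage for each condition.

I should spin these lysates as they are and do the ordinary comparison of supernatant and pellet. A pelleted membrane protein is hard to interpret when mild detergent was the only treatment, because poorly extracted membranes and loose assemblies sediment alongside resistant aggregates. These samples were already sonicated in detergent ahead of any spin, so that concern does not apply and I need no extra arm.

First, I will set aside some of each lysate as input and note the remaining volume. I will centrifuge all tubes together at 20,000 × g for 15 minutes at 4°C and keep the supernatants. Each pellet gets two PBS washes to remove leftover soluble protein. I will then dissolve it in buffered 8 M urea with 1% SDS, using the volume of lysate it came from and mixing vigorously for an hour. That way, equal volumes on the gel represent equal amounts of starting material.

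Next, I will blot input, supernatant and pellet and calculate pellet/(pellet + supernatant) for each protein. The two fractions should add up to the input. If they do not, I will look for lost pellet or saturated bands. Total COX1 gets its own column, since the knockdown could lower its abundance as well as its solubility.

The other antibodies provide the routine controls. SOD2 and VDAC should be in the supernatant, showing that lysis and membrane extraction worked, and CLPX should appear in the knockdown pellet, showing that aggregates were retained.

If those controls hold and the insoluble share of COX1 is higher after knockdown, I will report that as support for aggregation. I will state the lysis conditions, since they select for resistant material. Nobody is asking about weak assemblies or native complexes, so I can start cooling the centrifuge.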